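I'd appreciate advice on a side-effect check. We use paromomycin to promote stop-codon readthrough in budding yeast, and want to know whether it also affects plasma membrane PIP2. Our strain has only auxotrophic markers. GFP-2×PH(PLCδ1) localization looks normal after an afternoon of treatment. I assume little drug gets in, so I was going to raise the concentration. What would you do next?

Reduce the cells' PIP2 before raising the dose. The related drug neomycin can disrupt PIP2 signaling without dislodging this sensor, probably because the sensor protects the lipid it occupies.

First, introduce galactose-driven myristoylated p110α to consume some PIP2, alongside a kinase-dead control. Avoid the overly strong CAAX construct, and keep kanMX out because of aminoglycoside cross-resistance.

Next, add 2% galactose to raffinose cultures for five hours, plus or minus paromomycin. Everything depends on active enzyme alone giving intermediate labeling, so adjust induction accordingly. Score more than 100 cells per group on at least three occasions. Sequestration predicts that paromomycin removes more percentage points of labeled cells in the active strain.

Then spot sensor-free cells expressing soluble or kinase-dead p110α onto a tolerated dose, looking for selective inhibition of the active strain. Compare them on the same medium, since galactose itself can increase drug toxicity.

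Include 5 mg/mL neomycin as a benchmark, as the evidence comes only from that drug. If both assays agree, measure total PIP2 before calling the effect sequestration.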